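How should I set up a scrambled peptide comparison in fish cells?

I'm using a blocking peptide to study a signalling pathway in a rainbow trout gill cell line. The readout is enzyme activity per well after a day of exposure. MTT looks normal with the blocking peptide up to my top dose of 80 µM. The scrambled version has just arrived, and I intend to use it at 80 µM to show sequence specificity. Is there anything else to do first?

Give the scrambled peptide its own viability curve. Rearranging residues can change aggregation or membrane interactions, so a control can harm cells that tolerate the active peptide. Lost cells would lower enzyme activity per well and make your blocker look nonspecific. I cannot predict whether yours will do this.

Expose the gill cells to each peptide at 5, 10, 20, 40 and 80 µM, keeping density, medium and timing as in the assay. Add a nuclear count, because MTT alone reflects metabolism. Choose your acceptance level first, for instance 90% of vehicle, and record a limit for each peptide.

If the scramble is harmless at 80 µM, proceed. If its limit is, say, 20 µM, compare both peptides at 10 and 20 µM. Refer the blocker's 40 and 80 µM results to vehicle, monitor viability, and make no sequence-specificity claim for those doses.

On assay day, scrambled wells should match vehicle in cell number and activity. A fall in both means using less, as dividing by cell count leaves stress effects uncorrected.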